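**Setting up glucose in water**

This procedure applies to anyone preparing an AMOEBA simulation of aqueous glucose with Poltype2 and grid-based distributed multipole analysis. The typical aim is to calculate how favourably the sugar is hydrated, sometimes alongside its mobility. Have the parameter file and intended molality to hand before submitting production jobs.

1. Look up the factor applied to the hydroxyl oxygen quadrupoles. The preset 0.7 weakens hydration, missing the generally used but debatable −25.5 kcal/mol by around 4–5 kcal/mol.

2. If they are scaled by 0.7, divide their components by 0.7. Recovering the gas-phase values brings hydration to about 1 kcal/mol from that target.

3. Above 0.5 mol/kg, validate diffusion against experiment. Concentrated glucose moves too slowly with either setting, and more so unscaled.

4. At lower concentrations diffusion stays realistic, so submit dilute jobs with full quadrupoles.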